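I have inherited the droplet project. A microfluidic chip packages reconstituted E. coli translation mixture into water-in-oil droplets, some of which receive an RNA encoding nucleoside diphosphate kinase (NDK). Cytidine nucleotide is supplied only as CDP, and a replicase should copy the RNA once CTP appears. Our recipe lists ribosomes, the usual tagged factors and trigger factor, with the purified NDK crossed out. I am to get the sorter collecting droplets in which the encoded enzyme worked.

Compartments separate the RNAs, but every droplet gets the same proteins. Any host NDK among them will make CTP everywhere, letting RNA with a useless gene replicate too. Moving the sorting gate cannot restore that lost dependence.

My first change is to drop trigger factor. It can hold substantial NDK activity even after rigorous repurification, and translation does not require it. The other tagged proteins get two consecutive affinity columns, starting with high-salt, nonionic detergent washes. I will wash the ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100, then exchange them into low-salt buffer.

That advice comes from one laboratory's stocks, so I will check ours before and after cleaning. I will measure ATP formed from ADP and CTP, using a no-CTP control to reveal myokinase. Before loading the chip, I want the assembled mixture compared with a blank and NDK standards, and replication shown to respond to NDK mRNA.

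I expect less protein per droplet, so I will save some less purified mixture for expression checks.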